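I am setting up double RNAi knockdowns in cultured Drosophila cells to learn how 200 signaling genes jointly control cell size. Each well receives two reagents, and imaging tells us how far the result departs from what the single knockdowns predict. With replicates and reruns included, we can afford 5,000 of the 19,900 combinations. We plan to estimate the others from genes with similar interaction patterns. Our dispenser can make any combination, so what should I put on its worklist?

Build the worklist around 24 randomly chosen reference genes, each combined with every other gene. That takes 24 × 176 + 24 × 23/2, or 4,500 combinations. Use the last 500 for random pairs among the nonreference genes.

Spreading wells across the whole matrix is tempting, but it can impute less well once half or more is missing. The probable cause is that the overlap between profiles falls with the square of coverage. At 25%, you would judge similarity from about 200 × 0.25², or a dozen, shared partners. The reference set roughly doubles that.

Rank neighbors by Euclidean distance, adjusted for overlap. For each pair, take each gene's five measured scores with the other's nearest neighbors, plus 25 scores between their neighbors, skipping gaps. Fit a linear regression to these 35 features. Keep the 500 extra pairs out of all those calculations, then correlate them with their predictions.

Evidence across labs is mixed, and this may not carry over to fly cells. Before dispensing, compare both layouts by repeatedly masking a dense RNAi map, if one is available.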